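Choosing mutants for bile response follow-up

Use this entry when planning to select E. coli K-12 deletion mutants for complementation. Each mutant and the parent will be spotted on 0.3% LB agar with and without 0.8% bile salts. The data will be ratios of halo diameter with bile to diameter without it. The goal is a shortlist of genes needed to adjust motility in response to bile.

1. Test the blank media first. At assay temperature, measure how far identical beads settle in a fixed period. This dose can soften the agar and widen halos, so a ratio above one does not establish that there is a motility response for a mutant to lose.

2. Keep equal agar concentrations if settling is equal. If the bile gel yields more, try a series of higher agar concentrations and choose the one that matches the control. Judge by beads alone, because equalizing the parent's halos would remove the response you are screening for.

3. Run the parent on control, unadjusted and matched plates. If its extra spread disappears on matching, softening is the probable source, and the screen needs rethinking. If it persists, screen on matched plates, with wetting and altered swimming both still candidates.

4. Measure growth rates of the parent and hits, and film them in broth with and without bile for speed and motile fraction. This retains exposure without a gel, although it misses chemotaxis.

5. Send hits supported by these measurements for complementation, and list the others as unexplained spreading phenotypes.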